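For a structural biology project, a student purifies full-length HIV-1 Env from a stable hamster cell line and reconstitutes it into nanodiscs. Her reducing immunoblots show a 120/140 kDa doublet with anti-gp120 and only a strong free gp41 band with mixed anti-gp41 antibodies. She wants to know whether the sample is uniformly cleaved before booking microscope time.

**Has she demonstrated uniform cleavage?**

No. Antibody mixtures can recognize free gp41 strongly yet miss uncleaved gp160.

**How should she regard the 140 kDa band?**

It is probable precursor, since gp160 can run there. Evidence across constructs is thin, so she must test hers.

**Which test matters most?**

She should blot with a sequence-matched antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, including gp160 and Env-free controls. Even faint specific staining at 140 kDa, without any at 120, supports precursor. PNGase F and lectin blots provide corroboration.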